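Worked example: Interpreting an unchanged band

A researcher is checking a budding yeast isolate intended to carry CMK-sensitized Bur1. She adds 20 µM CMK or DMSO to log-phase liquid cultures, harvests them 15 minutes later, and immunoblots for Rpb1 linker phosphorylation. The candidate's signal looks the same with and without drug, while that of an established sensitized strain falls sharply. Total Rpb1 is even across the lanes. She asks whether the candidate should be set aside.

The cells were harvested only 15 minutes after dosing, when a responsive Bur1 strain should show reduced phosphorylation. The blot can therefore be read in the ordinary way.

Liquid cultures can mislead when the measurement comes later. Phosphorylation may partly return within about one cell cycle, so hours of growth after one dose can conceal real sensitivity. Growth is then better tested by spotting dilute cells on agar with about 10 µM CMK, where inhibition can last for days. Longer liquid experiments may need fresh drug every 20–30 minutes. Laboratories differ on this behavior, and anyone extending a treatment should check it with samples through 90 minutes.

Here the harvest preceded that recovery, and the positive control shows that both drug and assay worked. Divide each phosphorylation signal by total Rpb1, then divide each CMK value by the same strain's DMSO value. A ratio reproducibly near one means that the candidate is not detectably inhibited under these conditions. She should set it aside, sequence its BUR1 locus, and test another isolate.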